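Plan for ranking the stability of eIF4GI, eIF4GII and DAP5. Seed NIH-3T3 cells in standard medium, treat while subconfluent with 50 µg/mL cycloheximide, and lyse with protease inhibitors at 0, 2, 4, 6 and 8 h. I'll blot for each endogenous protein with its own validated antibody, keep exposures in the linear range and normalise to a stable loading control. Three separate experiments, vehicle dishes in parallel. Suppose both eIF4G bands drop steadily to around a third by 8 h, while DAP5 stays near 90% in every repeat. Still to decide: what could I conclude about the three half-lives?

A flat DAP5 band could in principle mean that synthesis continued and replaced what was degraded. That is tempting here because DAP5 can be translated by cap-independent initiation. However, cycloheximide blocks elongation, however the ribosome was recruited, and 50 µg/mL is ample to stop nearly all cytoplasmic translation in these cells. If DAP5 really decayed as fast as the eIF4Gs, holding it at 90% would require synthesis to continue at roughly 85% of its normal rate. A leak of a few percent cannot do that, and the falling eIF4G bands in the same lysates support an effective block.

The other concern is that the treatment itself could accelerate eIF4G loss, particularly through apoptosis, since caspases cleave both forms. Losing two thirds of the protein that way would require a large share of the cells to be dying, which is unlikely in healthy NIH-3T3 cells in serum over 8 h of cycloheximide alone. DAP5 is also a caspase substrate, so its intact band argues against this explanation. Widespread rounding or cleavage fragments would change my view, but nothing you describe points that way.

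You could conclude that eIF4GI and eIF4GII are both considerably less stable than DAP5 under these conditions. Assuming first-order decay, a fall to one third in 8 h gives a half-life of roughly 5 h for each, which you can refine by fitting log intensity against time. These data would not rank the two eIF4Gs against each other. For DAP5, report a half-life well beyond 8 h, not reached during the chase. Extrapolating from 90% gives about 50 h, but a 10% loss is within ordinary blot error, so I wouldn't quote that figure. Describe all three as half-lives measured during translation arrest.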